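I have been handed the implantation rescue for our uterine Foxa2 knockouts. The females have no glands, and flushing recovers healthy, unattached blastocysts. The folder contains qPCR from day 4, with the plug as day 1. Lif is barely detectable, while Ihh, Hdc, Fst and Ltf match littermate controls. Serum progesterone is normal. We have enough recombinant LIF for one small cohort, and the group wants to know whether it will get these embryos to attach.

The first thing to settle is the injection day. LIF only works on a uterus that progesterone has primed. When a gland-deficient mutant also responds weakly to progesterone, priming can run late, and a dose that fails on day 4 may work on day 5. Normal serum progesterone would not exclude that, since it says little about how the tissue responds. The sign would be low progesterone targets with high Ltf on day 4.

Here Ihh, Hdc, Fst and Ltf already match the littermates on day 4. Priming is on time, so I have no reason to postpone the dose. I will replace the natural pulse on the usual day.

First, I will mate knockouts and controls to fertile males, check plugs each morning, and assign the plugged knockouts at random to LIF or vehicle. I need the vehicle group to see whether any embryos attach unaided.

Second, I will inject LIF intraperitoneally on day 4, using our standard dose for this preparation. The vehicle animals will get the same volume at the same time.

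Third, on the morning of day 5 I will give intravenous blue dye, collect all groups together and count the bands. I will flush any horn without bands, because a female with no embryos tells me nothing about rescue.

Fourth, I will section the sites and stain for COX2, looking for signal around each embryo to confirm attachment.

If the group later wants to know about decidualization, that will take a separate cohort for Bmp2 and Wnt4, matched to controls by time since attachment. With attachment on schedule, this should simply mean collecting on the same day. Nothing in these data calls for extra progesterone or surgery to prolong priming. I will set up the matings tonight and book the injections for day 4.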